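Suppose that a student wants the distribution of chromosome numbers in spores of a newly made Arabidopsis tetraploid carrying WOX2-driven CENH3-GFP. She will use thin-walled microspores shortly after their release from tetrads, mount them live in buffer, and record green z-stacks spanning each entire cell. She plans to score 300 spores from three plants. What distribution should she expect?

The obvious worry is that centromeres will lie outside the focal plane, but her stacks cover the whole cell.

Less obvious is that she identifies her target by colour and shape alone, with no unlabelled specimen for comparison. Anything native that registers at the same wavelength will be counted too, even when the target is missing. Bacterial spores almost lacking dipicolinic acid can seem to have plenty for this reason, because other, unidentified material absorbs the ultraviolet light used to measure it.

Two facts about Arabidopsis set the outcome. Meiocytes, tetrads and young microspores can contain one green autofluorescent dot, which persists until the mid-uninucleate stage. Also, WOX2-driven labelling appears only at the late uninucleate stage. She may therefore find a peak at one instead of ten, and mistake a dot unrelated to chromosomes for the sole surviving centromere.

Since experience with this dot is mixed, she should image bud series from nontransgenic and diploid reporter plants at identical settings, finding where the control is blank and the reporter clear. She should then count late uninucleate microspores, choosing enlarged, vacuolate cells with a single decondensed nucleus and rejecting those with doublets. Three replicates of at least 100 should peak at ten, with roughly a third of spores elsewhere through real aneuploidy and undercounting.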